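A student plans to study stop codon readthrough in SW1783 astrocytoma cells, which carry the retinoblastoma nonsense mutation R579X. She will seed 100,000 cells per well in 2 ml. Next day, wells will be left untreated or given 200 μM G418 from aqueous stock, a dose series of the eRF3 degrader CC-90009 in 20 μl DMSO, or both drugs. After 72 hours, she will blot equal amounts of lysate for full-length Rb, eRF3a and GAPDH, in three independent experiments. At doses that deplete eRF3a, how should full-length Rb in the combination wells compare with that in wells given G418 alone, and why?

At a premature stop codon, termination by eRF1 and eRF3 competes with insertion of an amino acid by a near-cognate tRNA. G418 binds the ribosomal decoding centre and makes acceptance of that tRNA more likely. CC-90009 recruits eRF3a to the cereblon ubiquitin ligase for degradation, which slows termination and gives the tRNA more opportunity. Depleting eRF3a can also weaken nonsense-mediated decay, leaving more mutant RB1 mRNA to translate. The drugs therefore favour readthrough in complementary ways.

The combination wells also contain DMSO, which the G418 wells lack, so could the solvent be letting more G418 in? Adding 20 μl to 2 ml gives about 1%. Substantial membrane permeabilization generally needs much higher concentrations, and G418 is a highly charged molecule taken up largely by endocytosis. Any solvent effect should be small beside that of removing a termination factor. With the same volume at each dose, DMSO also could not explain a response that tracks eRF3a loss.

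The combination wells should therefore show clearly more full-length Rb than wells given G418 alone, probably more than the two single treatments added together. Untreated cells should show essentially none, G418 alone a modest band, and CC-90009 alone little or none. Relative to GAPDH, the band in the combination should strengthen as eRF3a falls, then level off once depletion is maximal or toxicity begins to limit protein synthesis.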